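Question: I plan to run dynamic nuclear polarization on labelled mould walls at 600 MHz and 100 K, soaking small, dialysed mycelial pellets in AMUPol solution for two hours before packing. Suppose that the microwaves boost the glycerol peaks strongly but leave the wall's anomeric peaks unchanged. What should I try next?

Best answer: Most people would blame dead radical or faulty microwaves, but enhanced glycerol would clear both.

Look instead at the reliance on a bath to treat something tightly enclosed. An agent can be fully active and do nothing if it never meets its target. Hepatitis E virus wrapped in membrane escapes perfectly good antibodies until detergent uncovers its protein shell. Your radical is probably being kept from the polymers by the wall's dense packing, so you could wrongly write off the mould as unsuitable.

Soaking longer is unlikely to help. Intact mycelium can stay unenhanced indefinitely, whereas grinding it in the solution gives around thirtyfold, though that figure rests on one species. Put 5 mg in a mortar with 50 µL of fresh 10 mM AMUPol in d8-glycerol/D2O/H2O (60:30:10) and grind thoroughly for 10–15 minutes. Remeasure at 99–105 ppm, and regrind if enhancement stays low or buildup takes much longer than 3–5 seconds.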